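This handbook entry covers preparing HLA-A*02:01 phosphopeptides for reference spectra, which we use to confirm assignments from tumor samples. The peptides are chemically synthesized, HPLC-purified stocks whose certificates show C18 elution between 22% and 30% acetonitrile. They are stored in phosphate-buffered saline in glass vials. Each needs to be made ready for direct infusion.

Use ordinary C18 desalting. Hydrophilic interaction cleanup earns its place with peptides immunopurified from lysates, where C18 can lose polar species and carry over detergents and polymers that suppress ionization. These purified synthetic stocks have never met a lysate and are known to bind C18. Only salt needs removing.

1. Acidify an aliquot to below pH 3 with trifluoroacetic acid (TFA), because ion pairing strengthens retention.
2. Wet the tip with 50 µL acetonitrile, then pass through 50 µL of 0.1% TFA twice, so that the bed is ready to bind.
3. Load slowly, staying within the tip's stated capacity to avoid breakthrough.
4. Wash twice with 50 µL of 0.1% formic acid to clear salts that would form adducts.
5. Elute in 30 µL of 50% acetonitrile/0.1% formic acid, which is strong enough for every stock.
6. Dilute, infuse, and confirm the precursor mass. No nuclease is needed because there is no DNA. Esterify only if the tumor spectra came from esterified peptides, so that the forms match.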